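Dear student,

Seeing a model reproduce microbial nitrogen conversion in isotope-labelled water, you might trust its constants for how enzymes discriminate between oxygen isotopes. Yet when cells swap oxygen rapidly between nitrite and water, those constants can drift with label strength, probably because they absorb swapping that the model misses.

Similarly, stiffening one floppy helix can seem to stabilise a whole protein far more than it does. The fit permits only folded and unfolded states, so it probably credits a local change to the entire molecule. In both cases, a convincing curve hides a misassigned contribution.

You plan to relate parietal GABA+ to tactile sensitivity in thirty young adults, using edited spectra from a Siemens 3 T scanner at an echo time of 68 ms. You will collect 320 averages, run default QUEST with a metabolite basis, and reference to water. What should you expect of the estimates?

Your model also describes less than the measurement contains, and whatever is adjustable tends to make up the difference. Your counterparts to the missed swapping and the helix are macromolecules, which supply half the 3.0 ppm peak, and an unexplained feature at 3.2 ppm. GABA probably broadens over both, although only the first belongs in GABA+. Expect clean residuals, probably inflated values and poorer tracking of individuals, which could obscure a link with touch.

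Judge the fit by what GABA covers. Overlay the mean data, components, baseline and residual. Then refit with a two-proton macromolecule Gaussian at 3.0 ppm, 14 Hz wide, and report its sum with GABA. Keep the baseline stiff, and confirm that neither component spreads over 3.2 ppm, even if a residual peak remains there.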